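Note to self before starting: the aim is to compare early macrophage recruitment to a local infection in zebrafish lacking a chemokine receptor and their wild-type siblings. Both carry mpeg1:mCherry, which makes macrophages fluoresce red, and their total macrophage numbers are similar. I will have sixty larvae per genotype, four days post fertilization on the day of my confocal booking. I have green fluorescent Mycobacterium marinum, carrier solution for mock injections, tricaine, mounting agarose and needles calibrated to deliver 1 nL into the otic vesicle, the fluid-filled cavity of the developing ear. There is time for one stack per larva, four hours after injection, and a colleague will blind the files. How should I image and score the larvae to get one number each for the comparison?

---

My first thought is to count red cells inside the otic vesicle, since it offers a clear boundary and normally holds few macrophages. But what does the injection do to that space? Treating it as an ellipsoid roughly 200 by 150 by 100 µm gives only about 1.6 nL. Those dimensions are approximate, but 1 nL is clearly a large addition. It could stretch the ear and leak along the needle track, creating both a wound and a stimulus outside the cavity.

Age matters too. From general zebrafish anatomy, I know that by four days the ear has an epithelial wall with pillars forming the semicircular canals. The wall that contains bacteria is also a barrier that macrophages must cross. At four hours, recruited cells may mostly be gathered against its outside. A lumen-only count therefore risks giving nearly zero in both genotypes, or measuring entry instead of recruitment.

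Including surrounding tissue solves that, but brings in resident macrophages and those answering the wound. Similar total numbers make a general shortage unlikely, although they do not ensure equal local backgrounds. I therefore need carrier injections in both genotypes.

Could total red fluorescence replace counting? Brightness varies between cells and may change with infection, so I will drop that. Counting only cells containing green bacteria would mix recruitment with phagocytosis, and a flat projection would merge cells at different depths.

I will randomly assign about forty larvae per genotype to bacteria and twenty to carrier, staggering injections to keep the four-hour interval. With each larva anesthetized and mounted injected ear toward the objective, I will collect red, green and transmitted light at roughly 2 µm steps, covering the vesicle and a fixed 50 µm margin. That margin is my judgment, set before scoring. Each larva's number will be the blinded, three-dimensional count of macrophage bodies in and around the ear. I am fairly confident that comparing the infected-minus-mock difference between genotypes will then capture recruitment to the infection.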